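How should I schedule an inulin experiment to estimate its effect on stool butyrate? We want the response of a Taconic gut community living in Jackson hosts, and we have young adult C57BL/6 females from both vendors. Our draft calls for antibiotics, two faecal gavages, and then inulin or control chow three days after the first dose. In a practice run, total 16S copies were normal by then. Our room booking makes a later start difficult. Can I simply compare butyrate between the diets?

Change the transfer first. Gavage needs about a week to give a donor-like community, so your diet would act on one that is still assembling. Normal 16S totals do not help, since they rebound even without a transfer. Co-housing gives Jackson recipients a Taconic-like community in about a day.

1. Collect baseline stool from both colonies. Set aside untreated controls from each and an antibiotics-only group.
2. Give recipients ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, followed by one day of plain water.
3. House each recipient continuously with one untreated, age-matched Taconic female in a fresh cage with autoclaved bedding, food and water. Skip the gavage.
4. Sample after one and three days, then weekly. Start the diets on day three.
5. Treat donors alike in both arms, remembering that any who stay will eat the test diet. Stability after separation before two weeks is unknown, so verify it if you remove them sooner.
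6. Using untreated mice, score each variant as log2(donor abundance / recipient abundance) + log2(donor prevalence / recipient prevalence). With an adjusted differential-abundance P below 0.05, scores above 4 mark donor variants and scores below −4 mark native ones. Recipients should approach the donors' number of donor markers and keep few native ones.
7. Compare unweighted UniFrac distances to concurrent controls from both colonies. A nonsignificant difference does not establish equivalence. Keep monitoring, because the distinction from the original colony can weaken later.
8. Once the day-three samples confirm transfer, compare recipient butyrate between diets, with the cage as the unit.

If pairing proves impossible, gavage on two consecutive days, wait at least a week and verify composition. Pilot any new transfer direction for four weeks. Gavage can establish one way and fail the other, and nobody should count on co-housing to cure that.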